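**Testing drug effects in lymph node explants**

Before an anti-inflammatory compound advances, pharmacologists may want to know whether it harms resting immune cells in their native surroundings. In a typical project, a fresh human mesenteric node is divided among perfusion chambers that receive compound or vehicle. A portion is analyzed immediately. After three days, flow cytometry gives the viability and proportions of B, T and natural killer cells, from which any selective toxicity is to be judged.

The customary mount sandwiches tissue between collagen sponges, but lymph node held this way leaks lymphocytes and declines in viability. These background losses can obscure a drug's effect.

The remedy is to encase the tissue in 0.5% agarose, with no sponges. Four 3 mm cubes require 300 µL, dispensed at 40 °C. The solidified block is placed between the chamber adaptors with 10 mL of medium, of which 3 mL is alternately infused and withdrawn at 1 mL/min, with five-second pauses. On day three, two cubes are dissociated for subset and Annexin V/DAPI staining, and two are sectioned.

Values are normalized to the donor's fresh tissue and then compared with vehicle. Untreated node should remain close to fresh viability at this point, although natural killer frequency can drop without any drug. Because experience with the technique is limited, a pilot should confirm retention and drug access.

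The same preparation accommodates cell therapies. Contrary to predictions from pore size, anti-CD19 CAR T cells supplied in the medium enter in low numbers and reduce live B cells in roughly two days.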